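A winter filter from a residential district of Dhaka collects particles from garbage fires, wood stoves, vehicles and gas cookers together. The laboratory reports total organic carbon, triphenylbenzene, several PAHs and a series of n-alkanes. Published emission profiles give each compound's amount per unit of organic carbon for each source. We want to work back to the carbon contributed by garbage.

Emissions add, so marker i has concentration C_i = Σ_j F_ij S_j, with profile ratios F and source carbon S. Deleting gas strands F_gas × S_gas of a PAH. Covering it with garbage requires

ΔS_garbage ≈ S_gas × F_gas/F_garbage.

For PAH-rich gas, that ratio is large. Triphenylbenzene, being one uncertainty-weighted residual, only partly resists. Garbage can therefore gain more carbon than gas lost, shrinking the unapportioned remainder with little change in fit.

Hence, keep gas in the base model. This approximation does not fix the shift's size, so measure it by refitting without gas.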